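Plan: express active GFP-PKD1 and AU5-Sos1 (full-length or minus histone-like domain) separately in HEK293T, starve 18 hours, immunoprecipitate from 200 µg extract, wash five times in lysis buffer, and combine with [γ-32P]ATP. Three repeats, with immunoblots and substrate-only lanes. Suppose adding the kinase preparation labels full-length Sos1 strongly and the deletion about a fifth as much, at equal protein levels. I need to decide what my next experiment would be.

The phosphate starts on ATP, so the first question is which enzyme transfers it. Either immunoprecipitate could carry other kinases. Your substrate-only lanes cover those arriving with Sos1, and the labelling depends on adding the kinase preparation. A passenger on PKD1 remains possible, but it would have to survive five washes and outwork a large excess of overexpressed, active enzyme. That is unlikely to explain a strong signal, and a kinase-dead lane can check it within the next experiment.

The label can also end up on PKD1 itself. GFP-PKD1 autophosphorylates and runs at roughly 140 kDa, near where Sos1 would run after losing about 200 residues. Any overlap would add counts to the deletion band, so it could explain some of the remaining fifth, but would not create the drop. A kinase-only lane will show whether it contributes.

Finally, the label that reaches Sos1 may sit in the histone-like domain, or the domain may help PKD1 dock or expose a site elsewhere. With equal protein levels, losing about 80% of the signal is most simply explained by removing the main acceptor site. An indirect effect is less likely, and point mutants will distinguish the two.

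I would go on to map the site in the histone-like domain. Look for serines or threonines in a PKD-like context, ideally with leucine, valine or isoleucine at −5 and arginine at −3, and use mass spectrometry after a cold-ATP reaction if the candidates are unclear. Mutate them to alanine, singly and together, in full-length Sos1, and repeat the assay alongside wild type, the deletion and those two control lanes. I expect the right mutant to fall to about the deletion's level. You can then use it to test whether PKD1 phosphorylates that site in cells and alters Ras activation.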